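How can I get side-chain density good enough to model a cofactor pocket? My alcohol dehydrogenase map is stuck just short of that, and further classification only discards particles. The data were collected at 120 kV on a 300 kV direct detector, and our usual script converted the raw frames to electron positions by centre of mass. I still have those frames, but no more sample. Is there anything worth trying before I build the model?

Go back to the frames, because classification cannot repair misplaced electrons. With your camera and voltage, something like a quarter of hits may cover five or more pixels. Their centres of mass are skewed by weak stray charge, probably from backscattering. Their strongest pixel is more trustworthy, and retaining their outline gives the best maps.

Extract connected hits from the thresholded, gain-corrected frames again. Leave those of up to four pixels at their centres of mass. For anything bigger, deposit one divided by the pixel count in every pixel it covers. This cuts noise at the fine scales that show side chains.

Then redo motion correction, picking, classification and refinement. Reusing the old alignments may show almost no change in resolution, whereas a smallish protein can gain a few tenths of an ångström once it aligns better.

Evidence across cameras is thin, so verify the size boundary. Reconstruct each hit size with equal counts and the same particles and poses, and look for a sharp loss of half-map agreement. Chromatic aberration may still leave your pocket unresolved.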